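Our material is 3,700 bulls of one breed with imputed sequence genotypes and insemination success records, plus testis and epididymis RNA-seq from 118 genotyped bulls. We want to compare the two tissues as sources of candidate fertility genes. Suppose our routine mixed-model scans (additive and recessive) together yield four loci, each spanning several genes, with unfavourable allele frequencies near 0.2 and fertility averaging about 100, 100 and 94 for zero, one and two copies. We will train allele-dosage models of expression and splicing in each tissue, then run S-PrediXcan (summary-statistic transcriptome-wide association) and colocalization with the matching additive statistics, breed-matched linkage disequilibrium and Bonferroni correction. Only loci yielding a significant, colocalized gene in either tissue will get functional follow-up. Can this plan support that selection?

Let's start with what S-PrediXcan will actually see. It combines additive SNP statistics using expression or splicing weights, so it detects a straight-line trend of fertility with predicted molecular level. But your means are 100, 100 and 94, which is a recessive pattern. How much of that survives a straight-line fit?

At a frequency of 0.2, and assuming Hardy-Weinberg proportions, you have about 2,370 noncarriers, 1,180 heterozygotes and 150 homozygotes. Four fifths of the unfavourable copies therefore sit in bulls with normal fertility. The additive slope comes to 1.2 points per copy, explaining a variance of 0.32 times 1.44, or 0.46. The full recessive variance is 36 times 0.04 times 0.96, or 1.38. So the additive statistics keep only a third of the signal.

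That might be enough if the peaks are huge. A convincing recessive hit with a z of 6, though, becomes about 3.5, while Bonferroni correction over ten thousand to a hundred thousand features needs roughly 4.6 to 5. Even with a predictor that tags the causal allele perfectly, you'd need a recessive z of 8 or more for even odds of passing. Some loci may be that strong, but nothing here says all four are. Colocalization inherits the same weakened signal, and could favour an expression-only association even where the variant is shared.

Could the expression models recover the loss? They're linear in dosage too, so they can't. A variant could lower a transcript stepwise, giving an excellent eQTL, while fertility suffers only below a threshold reached in homozygotes. That true gene could fail in both tissues, and breed-matched linkage disequilibrium wouldn't help.

Switching to the recessive signal fixes that mismatch, but would a blank then justify dropping a locus? With 118 bulls you'll miss modest regulatory effects, and a damaging coding variant needn't alter expression or splicing at all, so it still wouldn't.

The plan therefore can't support that selection, because it risks discarding real fertility loci. Keep all four for follow-up. To rank genes and compare the tissues within them, predict expression and splicing in the 3,700 bulls, test for a recessive-shaped or threshold relationship in your mixed model, and check whether the molecular QTL share fine-mapped variants with the recessive peaks.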